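Pooling siRNAs to rank genes in an arrayed screen

In HeLa kinome screens of infection and cell number, a pool of four ON-TARGETplus siRNAs scores genes at least as reproducibly as the mean of the same four in separate wells, judged by agreement with other vendors' libraries. When you need only one score per gene, separate wells in this setting cost four times as much plate space without improving that agreement. Pooling might dilute each sequence's off-target effects, but this explanation has not been shown. A pool may simply average those effects, so do not assume that its hits are on target.

Differences between sequences outweigh technical noise, so new sequences help more than further repeats. Expect repeats with identical siRNAs to correlate at about 0.5 or better, but different single siRNAs against the same genes to correlate barely at all. Even averages of six independent siRNAs agree only weakly. Treat a ranking from either format as a list of candidates, because matching duplicates do not validate a gene. Library quality may matter as much as format, since good single siRNAs from another vendor can perform nearly as well as pools.

A workable setup for 384-well plates is 1.6 pmol of total siRNA in a final 80 μl, or 20 nM, with 0.1 μl of RNAiMAX and 72 hours of knockdown. An equal mix gives 5 nM of each sequence. Run two independent replicates, normalize for batch effects, convert the readouts to Z-scores, and rank genes by their mean. When duplicates agree well, a third replicate adds little, so spend further wells on new sequences.

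Results on pooling differ between labs, so check it in your system.

Screen a plateful of random genes in duplicate, both pooled and separately. Correlate each format with averaged independent siRNAs from another vendor, bootstrapping the difference over genes. Choose singles if they clearly win, or pools if the interval excludes a meaningful loss. If inconclusive, or both correlations approach zero, add genes or reference sequences. Without a check, pool.

Whether the result extends to other cell types or other pooled products is not established, nor is how pools compare with seed-corrected scores from separate wells.

Use separate wells when you need to see what each sequence does, as in seed analysis or hit validation. When you need only a ranking and your check does not favor singles, run pools in duplicate and confirm the hits with new sequences.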